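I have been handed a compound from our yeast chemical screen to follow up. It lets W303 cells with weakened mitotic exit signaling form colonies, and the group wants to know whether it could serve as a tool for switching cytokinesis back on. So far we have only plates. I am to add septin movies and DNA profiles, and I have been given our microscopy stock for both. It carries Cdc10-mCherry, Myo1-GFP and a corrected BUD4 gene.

Clear movies of split septin rings come from repairing W303's truncated Bud4, but that repair can itself change a rescue. Cells may clear septins and form colonies with either allele, yet divide on time only with the truncation. That evidence is genetic, so I must test my compound directly.

I will run healthy and defective cells, with compound or solvent, under both alleles. Within each allele I will confirm the defect, then separately score septin clearance, myosin constriction, return of the 1C DNA peak after G1 release, and growth. Only then will I compare alleles.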